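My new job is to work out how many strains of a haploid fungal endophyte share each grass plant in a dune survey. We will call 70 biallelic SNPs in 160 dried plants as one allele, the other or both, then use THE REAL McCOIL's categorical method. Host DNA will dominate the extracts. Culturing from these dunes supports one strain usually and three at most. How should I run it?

The strain count will never be seen directly. It will be searched for, along with allele frequencies, between limits that I pick. I'm tempted to make those limits enormous and let the evidence decide, but a search with sparse evidence and several unknowns may settle somewhere unreasonable if it is allowed to.

There is a warning from the program's home ground. In simulated malaria populations dominated by single clones, a high maxCOI sometimes yields very high counts for samples with no heterozygous calls at all. Many missing or minor-allele calls mark the vulnerable ones, and the mechanism is uncertain. My plants are mostly singly colonised, and all that grass DNA could leave gaps in the fungal calls. So I suspect, without knowing, that I could invent crowded fungal communities in my poorest extracts.

I'll use maxCOI 3 and M0 2 for the main fit. Culturing can miss strains, so I'll also run caps of 6 and 15 from several starts, viewing each estimate beside that plant's missing, mixed and minor-allele-only fractions. Plants with no mixed calls should stay at one, and any that leap will tell me the artifact occurs here too. I'll move the cap above three only for plants whose mixed calls support the extra strains.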